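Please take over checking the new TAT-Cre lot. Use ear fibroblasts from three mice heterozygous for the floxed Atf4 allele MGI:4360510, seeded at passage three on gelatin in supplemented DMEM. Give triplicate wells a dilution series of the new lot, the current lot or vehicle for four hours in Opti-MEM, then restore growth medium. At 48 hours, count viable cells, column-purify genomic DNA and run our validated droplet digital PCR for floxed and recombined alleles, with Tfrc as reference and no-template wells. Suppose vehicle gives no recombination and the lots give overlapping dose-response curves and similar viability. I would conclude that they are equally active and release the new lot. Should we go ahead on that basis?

What could make two unequal lots look alike here? The obvious candidate is saturation, since excess Cre would drive both to the same ceiling. We are comparing dose-response curves across a dilution series, however, so a weaker lot should show up as a shift towards higher doses.

Next we should consider what recombination does to the cells. Losing ATF4 can leave fibroblasts dependent on added amino acids and reducing agents, so recombined cells might die and vanish from our measurement. These mice are heterozygous, which leaves a working copy after excision, and the medium is supplemented. Strong selection within 48 hours is therefore unlikely. I cannot confirm the allele's detailed design from its identifier alone, but the validated assay measures both DNA states directly, so we are not depending on reporter expression or loss of protein.

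The treatment has side effects too. Four hours in Opti-MEM may mildly stress the cells and induce Atf4, but that does not itself recombine loxP sites, and both lots share the exposure. Keeping serum low helps TAT-Cre uptake. Gelatin might bind a little of the positively charged protein, although it should do so equally for both lots. A toxic storage buffer or contaminant could kill the most heavily loaded cells, but similar viability argues against a meaningful difference.

At the readout, the excised DNA circle may linger and survive column purification. It could affect a floxed-allele signal depending on primer placement, but would not create the chromosomal deletion junction. Tfrc lies on a different chromosome from Atf4 and is unaffected by excision, while passage three limits the opportunity for copy-number drift. The negative vehicle wells argue against prior recombination or contaminating product.

I am fairly confident that the risk of a hidden, practically important difference is low. With those results, we should treat the lots as equally active in this assay and release the new one as planned.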